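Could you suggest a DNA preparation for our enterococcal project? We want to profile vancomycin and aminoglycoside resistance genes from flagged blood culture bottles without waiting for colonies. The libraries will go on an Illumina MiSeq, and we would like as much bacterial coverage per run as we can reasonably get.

Start by extracting 1–1.5 mL of untreated broth with QIAamp BiOstic Bacteremia, then filter out human reads in software. Removing host DNA beforehand is tempting, but positive broth typically yields mostly microbial DNA, capping the gain at around 60%. The depleting MolYsis and QIAamp DNA Microbiome kits have also produced impure DNA that failed on nanopore in at least one lab. Illumina may behave differently, so check library yield, human fraction and coverage on several direct extracts. If microbial bases dominate or coverage is sufficient, process the whole collection without depletion.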